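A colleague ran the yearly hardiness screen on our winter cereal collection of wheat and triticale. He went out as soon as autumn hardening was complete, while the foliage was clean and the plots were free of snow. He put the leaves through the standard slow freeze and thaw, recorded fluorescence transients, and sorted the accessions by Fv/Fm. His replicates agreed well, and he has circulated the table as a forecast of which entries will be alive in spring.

The measurements look careful, but the collection date undermines the forecast. Leaves taken so early can give repeatable values that bear little relation to overwintering. He should return once the plots have endured weeks of freezing weather, ahead of spring growth, and again select only clean blades. In a cold climate, he can then expect a moderate to strong relationship with survival.

He should also replace Fv/Fm, which is a less consistent predictor, with four outputs from the analysis software. These are TRo/CS for trapping, ETo/CS for electron transport, and RC/CSo and RC/CSm for reaction-center density. Hardier entries score higher.

Before circulating another table, he should correlate the accession means of each output with dissipation, DIo/CS, keeping species and dates apart. Anything other than four negative signs suggests that acclimation was insufficient and that he should sample later. He can try this on his present files, since it needs no survival scores. It is only a rule of thumb, however, so major decisions still need regrowth tests on whole plants.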